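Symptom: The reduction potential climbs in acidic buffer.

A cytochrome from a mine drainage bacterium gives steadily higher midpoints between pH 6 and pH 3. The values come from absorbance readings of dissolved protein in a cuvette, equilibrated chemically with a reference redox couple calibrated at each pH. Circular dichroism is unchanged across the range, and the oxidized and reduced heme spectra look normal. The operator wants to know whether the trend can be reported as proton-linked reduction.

Dismissing the acidic points as damage would throw away valid evidence of proton coupling. That suspicion belongs to proteins adsorbed on or trapped against an electrode, where a pH tolerated in solution can abolish the response for good, probably through a structural change at the surface. These readings come from dissolved protein equilibrated with a chemical couple. No electrode holds the protein, and the reassuring spectra describe the very state being titrated.

Analyze the data normally. For each mixture, calculate the solution potential E from the reference couple's oxidized-to-reduced ratio and its midpoint at that pH. Obtain the cytochrome's ratio from its absorbance, then fit E = Em + (59 mV) log₁₀([oxidized]/[reduced]) for one electron at 25 °C.

Plot Em against pH, retaining the acidic values. A slope near −59 mV per unit indicates one proton taken up per electron, while a shallower slope indicates partial coupling. Report the trend, with its uncertainty, as a property of the cytochrome in solution.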